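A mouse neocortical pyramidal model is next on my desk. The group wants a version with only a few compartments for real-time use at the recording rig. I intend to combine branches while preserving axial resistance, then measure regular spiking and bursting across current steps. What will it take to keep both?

Bursting is what I need to watch. Combining branches this way shortens the dendrites, and neocortical pyramidal models can stop bursting when dendrites are too short or too long. Correct axial resistance therefore isn't enough, and simply stretching the cell could overshoot.

I'll compare both modes with the full model and keep the plain reduction if they survive. For a lost mode, I'll try a thin active compartment between soma and dendrites. Together with refitted potassium accumulation, that works in a rat Purkinje model, which makes it worth testing here.

First I'll rescale dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by original over reduced dendritic area, including the new piece. Then I'll sweep its length up and down at our resistivity, holding distal densities and any potassium accumulation fixed. Separately, I'll vary accumulation, if modeled, without the piece. Should that alone recover everything, I can omit the piece. Should both sweeps fail, I'll tune them jointly or retain more compartments.

The rig gets the smallest version that reproduces both modes and the original's response to a shared perturbation.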